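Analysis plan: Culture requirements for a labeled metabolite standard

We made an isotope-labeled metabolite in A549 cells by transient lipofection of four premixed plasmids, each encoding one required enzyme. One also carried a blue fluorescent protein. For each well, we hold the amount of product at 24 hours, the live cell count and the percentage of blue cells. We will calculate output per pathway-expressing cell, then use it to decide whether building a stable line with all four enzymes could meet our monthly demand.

The denominator will be cells expressing all four plasmids. Blue cells include many with incomplete pathways, since premixing and heavy DNA uptake do not ensure co-expression. Counting them all could understate output about twofold and wrongly rule out the stable line.

We will run a matching transfection with a distinct reporter on every plasmid, using single-plasmid compensation controls and thresholds from controls that each omit one plasmid. Among live singlets, we will report any-positive and all-positive fractions. Their ratio, all-positive over any-positive, is c.

For existing wells, we will calculate:

Complete fraction = blue fraction × c / [c + q(1−c)].

The term q is the blue share of partial expressers, bounded by 1/4 and 3/4 if the plasmids behave alike. Output will be product divided by (live cells × complete fraction).

Until c is measured, we will assume about one third, making roughly 40–65% of blue cells complete. This assumption is thinly supported, so results will be labeled as derived ranges. We will check them by assaying sorted all-positive, partial and negative cells.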